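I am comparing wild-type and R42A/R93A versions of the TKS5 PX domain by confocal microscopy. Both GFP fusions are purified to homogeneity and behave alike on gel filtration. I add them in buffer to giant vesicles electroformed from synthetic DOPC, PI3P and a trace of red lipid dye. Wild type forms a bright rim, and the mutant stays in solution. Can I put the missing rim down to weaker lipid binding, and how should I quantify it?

A hasty report based on a dark rim might claim that binding is zero, when images at one concentration show only that it is below detection. Your interpretation of weaker lipid binding is sound, however.

This mutant does mislead in cells, where it removes two functions. R42A abolishes detectable phosphoinositide binding while mostly preserving MT1-MMP association and endosomal targeting. R93A leaves lipid binding mostly intact while abolishing the other two. Anyone explaining lost endosomal signal must therefore test the single mutants for partner association first.

You are adding pure protein to vesicles built from synthetic lipids. Neither MT1-MMP nor any other partner is present, so lost association cannot explain your images. Keep your two constructs and do the ordinary analysis.

1. Image both proteins at equal concentrations on the same vesicle batch, with identical buffer and microscope settings. Wait for the rim signal to stabilise, and avoid saturated pixels.
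2. Include vesicles without PI3P to establish lipid dependence, and GFP alone to check for sticking by the tag.
3. Select unilamellar vesicles in the red channel, so that green brightness does not influence your choice. Draw a ring mask at each equator.
4. Measure mean green intensity within the ring. Subtract the corresponding value for PI3P-free vesicles at the same protein concentration.
5. Repeat across a concentration series and with independent vesicle preparations, treating each preparation as a replicate. Fit an apparent dissociation constant only if the curve approaches saturation.
6. Plot both proteins together, marking the detection limit set by your controls.

If the controls behave, write that R42A/R93A impairs binding of the PX domain to PI3P-containing bilayers over the range tested. That statement about your vesicles needs no additional mutants or co-immunoprecipitation.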